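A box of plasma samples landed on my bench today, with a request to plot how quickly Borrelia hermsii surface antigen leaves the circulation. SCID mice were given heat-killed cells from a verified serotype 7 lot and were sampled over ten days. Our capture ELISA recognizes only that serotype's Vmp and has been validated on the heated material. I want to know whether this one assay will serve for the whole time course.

In a live infection I would worry about the late samples. Dividing spirochetes switch Vmp even in antibody-deficient hosts, so mixtures are likely by day 10 and this ELISA would miss the new serotypes. These cells were killed before injection, though. They cannot divide or rearrange their genes, and whatever antigen remains came from the verified lot. One assay will do. I will run the samples with the normal standards and blanks, plot concentration against time and read any decline as loss of the injected antigen.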